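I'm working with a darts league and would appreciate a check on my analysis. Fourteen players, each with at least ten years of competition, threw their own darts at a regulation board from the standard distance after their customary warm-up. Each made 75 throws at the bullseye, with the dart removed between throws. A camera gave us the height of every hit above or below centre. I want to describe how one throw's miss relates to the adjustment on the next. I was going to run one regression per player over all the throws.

Go ahead with all 75 throws. A full-series regression becomes misleading when people begin by learning how their movement translates into an outcome. Their first misses are then large and on the same side, lowering the estimate, and you have to restrict the fit to later, stable trials. Your players were warmed up and using equipment and a distance they have known for years. They had no new mapping to acquire, so dropping opening throws would just widen your intervals.

For each player, code high hits as positive and low hits as negative, and give the series a routine look for tracking faults. Form the 74 differences between successive errors and robustly regress them on the earlier error of each pair, with an intercept. Report the negative of the slope and its 95% confidence interval.

Avoid translating that number into a percentage corrected. It approximates one minus the lag-one autocorrelation, so even independent scatter produces a value near one. Shuffle each player's throws many times, refit, and show where the observed value falls among those results.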